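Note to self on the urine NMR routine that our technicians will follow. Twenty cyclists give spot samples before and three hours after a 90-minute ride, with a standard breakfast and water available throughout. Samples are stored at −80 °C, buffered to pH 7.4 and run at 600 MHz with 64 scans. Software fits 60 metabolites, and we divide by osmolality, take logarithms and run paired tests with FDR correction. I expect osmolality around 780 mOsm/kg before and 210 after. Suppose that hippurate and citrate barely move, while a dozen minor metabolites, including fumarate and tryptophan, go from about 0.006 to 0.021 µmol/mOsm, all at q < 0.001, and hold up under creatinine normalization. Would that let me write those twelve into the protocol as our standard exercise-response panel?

A 3.5-fold rise at q < 0.001 is unlikely to be chance in twenty pairs, and exercise could plausibly raise fumarate. Breakfast and time of day could also contribute. Before any of those explanations matters, however, the rise has to be compared with the change in the divisor. Osmolality falls from 780 to 210, a factor of 3.7, which is almost the whole effect.

Converting back to what the spectrometer sees, 0.006 µmol/mOsm at 780 mOsm/kg is about 4.7 µM, and 0.021 at 210 is about 4.4 µM. The twelve fitted concentrations would therefore be essentially unchanged while the urine became nearly four times more dilute. Hippurate and citrate, typically present at hundreds of micromolar or more, would have diluted as expected, which argues against faulty osmometry or a general scaling error.

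With 64 scans at 600 MHz, a few micromolar is typically near or below the quantification limit in crowded urine spectra, and buffer addition lowers the concentration further. Fitting software can return small positive values from noise, baseline or neighboring peaks. A roughly constant floor divided by osmolality would produce just this rise, consistently enough to give tiny q values. Creatinine offers no independent support, because it also falls with dilution and would inflate the same floor.

Real excretion could rise with urine flow and hold a concentration steady, and these numbers do not exclude that. Yet a dozen different compounds would all have to sit near the same low concentration and all offset dilution almost exactly. Establishing that would also require the assay to distinguish 4.4 µM from the roughly 1.3 µM expected from dilution alone, an ability that has not been shown. A fitting floor is much the likelier reading, although it remains an inference.

The twelve should not go into the protocol as a panel on this result. The routine should first establish a quantification limit for each, using a few pre-ride urines diluted serially past 210 mOsm/kg, with and without known spikes. Values below those limits should then be reported as unquantified before any normalization, leaving only metabolites measurable at both time points eligible for the paired tests.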